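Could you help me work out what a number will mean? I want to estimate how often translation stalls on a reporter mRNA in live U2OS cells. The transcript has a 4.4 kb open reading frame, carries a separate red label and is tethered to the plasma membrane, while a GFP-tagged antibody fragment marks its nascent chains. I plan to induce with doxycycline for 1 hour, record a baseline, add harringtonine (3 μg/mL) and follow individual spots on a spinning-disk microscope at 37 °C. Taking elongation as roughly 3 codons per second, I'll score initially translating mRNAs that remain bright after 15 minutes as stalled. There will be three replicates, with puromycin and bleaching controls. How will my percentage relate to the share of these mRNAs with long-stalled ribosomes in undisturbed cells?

Your reading frame is about 1,470 codons, so a ribosome that has just started needs roughly 8 minutes to finish. Allowing a minute or so for drug entry, 15 minutes leaves a comfortable margin. A spot that stays bright needs a pause of many minutes or much slower elongation.

Could harringtonine create those stalls itself? It binds in the A-site cleft of the large subunit and traps ribosomes at the start of elongation, while those already carrying a growing chain are largely insensitive. At this standard runoff concentration they should finish normally. The ribosomes trapped at the start codon have made no epitopes, so they add no green signal and sit behind those you are watching. Drug-induced arrest is therefore unlikely to inflate your count appreciably. Your controls cover bleaching and whether the signal comes from nascent chains, and the red label distinguishes runoff from a lost mRNA.

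Your percentage should be a reasonable estimate of the share of translating reporter mRNAs carrying long-stalled ribosomes in undisturbed cells, with brief pauses that resolve during runoff going uncounted.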